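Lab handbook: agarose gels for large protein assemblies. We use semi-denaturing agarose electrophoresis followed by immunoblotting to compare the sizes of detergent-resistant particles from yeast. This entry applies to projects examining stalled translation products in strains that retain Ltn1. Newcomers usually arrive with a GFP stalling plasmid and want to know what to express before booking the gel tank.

1. Express HA-tagged Protein A ZZ with all lysines changed to arginine, because it stays abundant. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, can gain CAT tails without showing aggregates.
2. Add a hammerhead ribozyme with no preceding stop, because the cleaved message stalls ribosomes without encoding lysines.
3. Compare stop-codon controls with and without lysines, since a weak lysine-free band signals an unsuitable carrier.
4. Confirm an RQC2-dependent aggregate smear by ordinary western first, because the evidence for this pairing is qualitative and comes from that format.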